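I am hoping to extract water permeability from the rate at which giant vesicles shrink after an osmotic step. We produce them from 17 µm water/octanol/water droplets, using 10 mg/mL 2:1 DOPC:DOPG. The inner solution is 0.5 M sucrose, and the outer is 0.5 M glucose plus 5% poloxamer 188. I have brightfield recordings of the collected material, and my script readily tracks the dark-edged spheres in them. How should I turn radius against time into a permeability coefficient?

What stands out is 5% poloxamer with no glycerol. That combination can break vesicles as the octanol dewets, and your easily tracked spheres could be leftover oil. Real vesicles show poorly in brightfield. Some groups get intact vesicles at 5% while others lose almost all, for reasons still untested, so establish what you have before fitting.

1. Make a pilot batch with calcein inside and a fluorescent membrane marker. Count intact, filled vesicles. Oil drops in a bright bath with few vesicles signal rupture, whereas attached caps signal stalled separation.

2. If there is rupture, try 0.1% w/v poloxamer outside and 0.02% inside, keeping your sugars. This is a working point rather than an optimum. Like the settings below, it comes from one setup, so repeat the count afterward.

3. If separation stalls, enrich the lipid. Your 10 mg/mL is well below the roughly 35 mg/mL suggested for one-third DOPG. Use that, or 25 mg/mL of 2:1 DOPG:DOPC if your question permits a different composition.

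4. Confine the droplets in a channel about 14 µm high. Set total flow divided by cross-section near 1 mm/s, and allow around 30 seconds of residence.

5. If caps persist, centrifuge for one minute at 2,000 × g. Expect a broader size spread, and avoid harder spins, which fragment vesicles.

6. Confirm a single bilayer in an aliquot by calcein release through α-hemolysin pores, alongside an untreated control.

7. Apply the osmotic step with glucose, and track only cap-free vesicles that retain dye. Attached oil distorts both the outline and the area available to water.

Then calculate P = −(dr/dt)/(Vw × Δc), where dr/dt is the initial slope of the radius, Vw is 18 cm³/mol, and Δc is outer minus inner osmolarity in mol/cm³. With radius in centimeters and time in seconds, P is in cm/s. Fit only early frames in which the vesicle remains spherical.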